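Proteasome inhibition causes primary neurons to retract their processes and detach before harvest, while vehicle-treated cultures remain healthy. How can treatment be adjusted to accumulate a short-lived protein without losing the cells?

Lower the dose and shorten the exposure, since a protein with a half-life under an hour often accumulates before neurons deteriorate. Try MG132 at 0.3, 1 and 3 µM for 2, 4 and 6 hours, and choose the mildest condition that works. Blot for ubiquitin conjugates to confirm inhibition.

- If toxicity precedes accumulation, try 10 to 100 nM bortezomib or epoxomicin, which are more selective.
- If you need longer exposure, add 10 to 20 µM Q-VD-OPh, including in controls. It limits apoptosis but may not preserve neurites.
- Add drug in conditioned medium, keeping DMSO at or below 0.1%, and lyse directly in the well, because stressed neurons lift during washes.

If your protein is a cullin-RING ligase substrate, MLN4924 is a useful fallback.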